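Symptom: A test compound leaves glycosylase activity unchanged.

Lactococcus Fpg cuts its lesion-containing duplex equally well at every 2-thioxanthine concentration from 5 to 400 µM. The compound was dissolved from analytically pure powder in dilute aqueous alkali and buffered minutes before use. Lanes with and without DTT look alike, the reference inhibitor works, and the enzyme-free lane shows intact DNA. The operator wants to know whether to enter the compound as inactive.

Flat curves like these arise when the enzyme is working and the compound has no appreciable effect over the range tested. That is the expected behaviour of pure 2-thioxanthine. Interpretation becomes harder when a DMSO stock inhibits, because a disulfide formed during storage can oxidise the zinc finger despite equimolar DTT. This solution was made from pure solid in water and used at once, so the result can be read at face value.

Complete the normal checks for a negative result:

1. Calculate the fraction cleaved in each lane as product/(product + remaining substrate), and subtract the enzyme-free background.
2. Confirm that the vehicle reaction lies within the linear part of its time course.
3. Check that the top dose stayed dissolved and did not shift the pH.
4. Divide each value by the vehicle value, and repeat independently to estimate the scatter.

Enter the result as "no inhibition up to 400 µM, fresh aqueous solution", without extrapolating an IC50. Zinc measurements and additional reductant controls are unnecessary.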